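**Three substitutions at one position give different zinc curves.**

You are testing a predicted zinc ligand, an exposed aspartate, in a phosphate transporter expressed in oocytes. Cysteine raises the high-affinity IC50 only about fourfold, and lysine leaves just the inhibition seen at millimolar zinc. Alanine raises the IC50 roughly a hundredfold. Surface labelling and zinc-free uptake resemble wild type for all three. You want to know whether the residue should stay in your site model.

**Likely cause.** The substitutions differ chemically, and this pattern fits a real ligand. Alanine removes the coordinating group, lysine adds repulsion, and cysteine may partly replace the lost contact.

**What to rule out.** Trouble arises when alanine has no effect and small lysine or cysteine shifts are used to defend a modelled contact. Such shifts can occur at positions that never touch zinc. Your alanine mutant loses most of its sensitivity while expression and transport remain intact, so that concern does not apply.

**Action.** Keep the aspartate as a probable ligand and finish the usual analysis. Normalise each curve to its zinc-free uptake and compare one-component and two-component fits. Use a mutant lacking an established essential ligand to identify background inhibition. Report the high-affinity IC50 and its share of the inhibition wherever that phase can be resolved, without treating the IC50 as a binding constant.

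**Limit.** Labs do not always find that functional assignments match structures. Check the residue's distance to the metal if a zinc-bound structure becomes available.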